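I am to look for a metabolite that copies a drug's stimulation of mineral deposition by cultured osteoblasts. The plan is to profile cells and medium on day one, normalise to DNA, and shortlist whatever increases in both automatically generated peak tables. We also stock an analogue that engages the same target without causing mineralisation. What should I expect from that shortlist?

Differences in cell number would be the obvious objection, but normalising to DNA covers that. What bothers me is requiring something to accumulate at its source. Anything shipped out faster than it is replaced becomes scarcer there, however much is made. Bacteria that keep escaping from macrophages into antibiotic look like poor survivors for this reason: only those remaining inside get counted.

My escapee would be a secreted metabolite, and it could fail both entry requirements, being down in the cells and too dilute for the medium table. I suspect I would get a short list of abundant bystanders, and perhaps abandon a sound project.

In adipocytes, a metabolite can fall yet still mimic the drug when added, possibly because it is exported. I don't know that for osteoblasts, so I'll check. I'll add an analogue group and keep changes of either sign, ranking highest those seen only with the active drug. I'll integrate all candidates in the raw medium files without a threshold, promote any that rise, and test the leaders across doses for mineral and viability.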